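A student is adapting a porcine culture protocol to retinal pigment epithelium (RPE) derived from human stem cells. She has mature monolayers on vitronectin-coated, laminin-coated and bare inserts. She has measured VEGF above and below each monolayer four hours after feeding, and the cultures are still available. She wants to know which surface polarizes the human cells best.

**How do her readings arise?** They reflect secretion minus whatever is retained or cleared. Coatings might trap basal VEGF, and four hours might miss slow apical clearance, although neither explanation is established.

**Can they rank her surfaces?** They cannot, because polarized cells on coatings can give flat or reversed ratios, favoring bare inserts.

**What should she measure?** She should stain cross-sections for the membrane protein BEST1 and divide basolateral fluorescence per signal area by its apical counterpart. Values above one indicate correct polarity. She should rank by this index across her own lines, with VEGF only as support.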